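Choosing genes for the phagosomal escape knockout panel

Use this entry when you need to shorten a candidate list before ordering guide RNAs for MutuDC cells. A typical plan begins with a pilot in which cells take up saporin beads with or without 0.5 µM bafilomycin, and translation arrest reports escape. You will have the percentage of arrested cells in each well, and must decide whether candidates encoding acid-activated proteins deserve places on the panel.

Do not cut these candidates merely because escape survives bafilomycin. In MutuDCs, this dose leaves a small acidification signal along with continued escape, whereas ammonium chloride removes measured escape. You could discard a protein that needs only mild acidity. Other labs' results are mixed, so check our current stock as follows.

1. **Put ammonium chloride in the pilot as a third condition.** This shows whether the drugs disagree in our hands.

2. **Record acidification at the pilot's doses and times.** Use single-bead cells and 3 µm beads labelled with 0.2 mM pHrodo and coated with 1 mg/mL ovalbumin. The gene list depends above all on the pH actually reached.

3. **Include ionophore-clamped standards at neutral pH and about 6.5.** If they look alike, fix the measurement, because it would miss a mild drop. Treated cells brighter than neutral beyond replicate scatter are still acidifying.

4. **Begin with the least ammonium chloride that flattens pHrodo.** Test release from beads and the translation reporter at that dose, because failure of either would imitate blocked escape.

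5. **Dilute bead saporin from 1 to 0 mg/mL, topping up to 1 mg/mL with BSA.** Half the cargo can give nearly as many responders, so you need to know how much inhibition the pilot could hide.

6. **Give no gene priority solely because ammonium chloride blocks escape.** A mild acid trigger is unproven, and swelling, trafficking changes or reduced release could be responsible.

7. **Place the order according to measured pH.** If escape holds at verified neutrality, move acid-activated candidates down the list, noting the pilot's sensitivity. If it holds with a mild drop, demote only those needing strong acid and order guides for the rest.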